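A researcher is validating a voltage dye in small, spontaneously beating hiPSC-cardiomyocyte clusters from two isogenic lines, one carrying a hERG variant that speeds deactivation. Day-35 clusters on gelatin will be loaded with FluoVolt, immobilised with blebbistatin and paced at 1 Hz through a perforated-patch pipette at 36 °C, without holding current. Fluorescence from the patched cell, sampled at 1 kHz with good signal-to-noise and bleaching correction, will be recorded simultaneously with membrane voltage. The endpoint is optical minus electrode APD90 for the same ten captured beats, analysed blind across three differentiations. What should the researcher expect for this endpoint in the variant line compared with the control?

The endpoint is a difference between two measurements of the same beats, so start by separating what changes the action potential from what changes its measurement. Faster hERG deactivation reduces the current available late in repolarisation and may lengthen APD90. Any such lengthening reaches both the dye and the electrode, and cancels on subtraction. The same holds for any electrophysiological effect of blebbistatin or dye loading.

Next, consider whether waveform shape could defeat that cancellation. FluoVolt responds in well under a millisecond and is approximately linear over the physiological range, while repolarisation takes tens of milliseconds or more. A shallower tail in the variant would turn a small baseline error into a larger timing error. With good signal-to-noise, bleaching correction and ten beats, however, that should mainly add a little scatter. Filtering through the perforated patch is also fast compared with repolarisation.

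Then ask where the collected light comes from. Some dye will label neighbouring membranes, and some may be internalised. Internal dye and blebbistatin fluorescence contribute background, which reduces fractional signal but drops out when each beat is normalised to its own amplitude. Neighbours do contribute a voltage signal, but cells in a small, coupled cluster repolarise nearly together, and nothing about this variant implies poorer coupling.

Finally, blue excitation can inactivate blebbistatin locally, and returning contraction could distort the optical tail. For that to separate the lines, appreciable movement would have to return during a recording of about ten seconds and differ by genotype. The stated conditions give little reason to expect both. Spontaneous rate differences are likewise removed from consideration by analysing only captured beats at 1 Hz.

The researcher should therefore expect optical minus electrode APD90 to be close to zero in both lines, probably within several milliseconds, with no meaningful difference between variant and control. This forecast is fairly secure even if the variant's APD90 itself is clearly longer, and the design can proceed as described.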